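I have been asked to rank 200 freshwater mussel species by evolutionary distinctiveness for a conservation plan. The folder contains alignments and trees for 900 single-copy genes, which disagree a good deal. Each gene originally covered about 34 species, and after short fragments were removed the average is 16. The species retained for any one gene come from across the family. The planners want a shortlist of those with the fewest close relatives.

A misplaced mussel could look falsely distinctive, so the topology comes first. Sixteen of 200 means 92% missing per gene, up from 83% before cleaning. The gaps are dispersed. If coverage followed clades, I would pick support-weighted ASTRID.

My habit is hybrid weighted ASTRAL, which serves well up to about 60% missing. Around 80%, though, plain ASTRAL-III can overtake it, even with messy gene trees. Yet I cannot simply switch, because ASTRAL-III can struggle past 90%, including on data it handled before filtering.

I will run Asteroid, probably my strongest option, then unweighted ASTER, then ASTRAL-III with Asteroid's splits added to its search. All three get the gene trees as estimated. I will skip adding supports, which might resolve polytomies arbitrarily.

Next I will date each candidate tree, compute the rankings, and flag species whose shortlisting depends on a contested clade. The cutoffs are only loosely established, so if the lists differ much, I will simulate genes with our coverage, rebuild their trees, and compare each method's Robinson–Foulds error.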